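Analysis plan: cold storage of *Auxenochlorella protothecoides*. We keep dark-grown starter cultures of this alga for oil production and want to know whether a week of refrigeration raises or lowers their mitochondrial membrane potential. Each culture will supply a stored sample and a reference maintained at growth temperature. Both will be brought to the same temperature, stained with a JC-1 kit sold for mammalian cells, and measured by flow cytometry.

No ratio will be translated into potential until we have seen how these cells respond to an uncoupler. In the related alga *Prototheca wickerhamii*, CCCP can increase the red/green ratio when it ought to decrease it. That observation is thinly supported and may not apply here, but it means the kit's interpretation needs checking. The following steps are precautions, with no guarantee that they will make the dye usable.

1. Every run will include reference cells, stored cells and reference cells given a range of CCCP concentrations, with solvent and staining conditions matched. Dye-free aliquots will measure background, including pigment fluorescence.
2. We will subtract background in each channel and compute R = red/green, followed by F = R(condition)/R(reference) within each replicate. Both channels will also be plotted individually.
3. The CCCP result will govern everything else. If its F is clearly under 1, we will provisionally read the ratio conventionally. If its F is close to or over 1, or the control is lost, we will assign no direction. We will not reverse the scale or call stored cells depolarized because they resemble CCCP-treated cells.
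4. Separate aliquots taken at the same time will receive propidium iodide and DCFH-DA. Permeabilization could itself change staining, while increased oxidation would make mitochondrial involvement more plausible.
5. If electron microscopy is available, we will examine mitochondrial structure even when the ratio is unchanged, since a flat signal does not exclude injury.
6. Any claim that potential rose or fell will require agreement from a second potential-sensitive probe that responds correctly to an uncoupler. Oxidation and morphology cannot substitute for this.

If CCCP fails to lower the ratio, the report will give the fold changes for both storage and CCCP and state that the effect on potential remains undetermined.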